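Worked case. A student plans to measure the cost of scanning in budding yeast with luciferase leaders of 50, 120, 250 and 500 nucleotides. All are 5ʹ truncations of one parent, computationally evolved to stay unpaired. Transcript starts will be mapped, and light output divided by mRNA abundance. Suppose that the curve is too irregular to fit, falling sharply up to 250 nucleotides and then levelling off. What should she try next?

Begin with what separates one construct from the next. Each step adds both distance and a particular stretch of heavily selected sequence. Selection for one trait can make otherwise uncommon patterns frequent, and if these are active, the response follows their number. Where they happen to cluster, it moves in steps.

Selection against pairing can load a leader with short cytosine-rich motifs reported to inhibit initiation in yeast. A sharp fall would then probably mark a segment rich in them, and a plateau a segment with few. The changing cap end may also affect ribosome recruitment. Adding more truncations would merely trace these effects in finer detail, and still overstate the cost of scanning.

She should therefore test whether accumulating motifs are imitating a length effect. She tabulates motif counts and base composition for each added segment, then rewrites the suspect segments at unchanged length, keeping them unpaired and free of motifs and start codons. If motifs are responsible, output should rise. For the final curve, where about twofold overall is a tentative benchmark, she excludes the motifs throughout and adds length only between a constant first 45 nucleotides and a constant start codon context.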